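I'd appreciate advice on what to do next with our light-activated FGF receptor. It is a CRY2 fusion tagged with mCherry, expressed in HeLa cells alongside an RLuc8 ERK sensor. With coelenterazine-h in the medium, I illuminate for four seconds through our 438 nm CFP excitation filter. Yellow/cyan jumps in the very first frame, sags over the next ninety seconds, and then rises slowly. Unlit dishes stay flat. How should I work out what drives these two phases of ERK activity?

Your first phase follows 438 nm light immediately and fades within two minutes, which matches reversible suppression of RLuc8/coelenterazine-h emission. That suppression takes proportionally more from cyan, lifting the ratio without any ERK activity. Unlit dishes would stay flat either way.

Before pursuing two mechanisms, repeat your exact exposure on cells with the sensor and substrate but no CRY2 receptor. If they show the jump and a cyan dip, the illumination is producing that signal. A cyan dip in your present recordings proves little, since real BRET increases cause one too.

Then replace the stimulus with a single 100 ms flash at 490 nm, filtered to reject 440 nm. Try roughly 55 µW/cm². Focus using mCherry, and find the weakest flash that reliably activates the construct. If your receptor already sits at the membrane, look for clustering, or calibrate with a CRY2 membrane-recruitment construct. These settings are only a starting point for your fusion.

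Confirm that the new flash leaves the sensor-only ratio unchanged. Investigate the early phase only if it survives that change.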